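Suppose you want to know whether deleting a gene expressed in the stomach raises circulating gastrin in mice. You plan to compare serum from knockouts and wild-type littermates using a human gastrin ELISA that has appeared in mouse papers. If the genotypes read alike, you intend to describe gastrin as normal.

**1. Would similar readings justify that description?**

Not on their own. One human gastrin ELISA with a history of use in mice is reported to read animals with known high gastrin like their controls. Citations therefore cannot tell you whether your kit would see a rise, and missing one could hide an acid secretion defect.

**2. What else belongs in the assay?**

Add serum from about four high-gastrin mice, such as Kcnq1 knockouts, and four age-matched controls. Include twofold dilutions of one high serum down to the normal range. Treat these animals exactly like your own: for example, fast overnight, ice the blood immediately, separate it cold and freeze serum aliquots at once at −80 °C. Recovering spiked gastrin is no substitute, because it does not establish detection of the mouse's own hormone.

**3. How does that settle what to report?**

If the reference groups differ by roughly the expected amount and the dilution steps are resolved, report your null result. Otherwise, set it aside as uninformative and test the reserved aliquots with a mouse-validated assay, such as a radioimmunoassay.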